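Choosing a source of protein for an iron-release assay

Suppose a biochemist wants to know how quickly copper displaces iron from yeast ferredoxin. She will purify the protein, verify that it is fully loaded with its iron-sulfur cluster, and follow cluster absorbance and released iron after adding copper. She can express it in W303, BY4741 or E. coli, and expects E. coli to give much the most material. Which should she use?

Most biochemists would choose the best producer, and here they would be right. Host background becomes a concern when a target is judged by growth rescue: extra ferredoxin protects Hap1-defective BY4741 against copper while giving W303 no detectable advantage. This assay, however, measures damage directly in purified, cluster-loaded protein, so no cell has to grow better for the effect to appear. She needs only to compare equal protein samples with and without copper, subtract reagent blanks and calculate initial rates of iron loss. She should make the protein in E. coli.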